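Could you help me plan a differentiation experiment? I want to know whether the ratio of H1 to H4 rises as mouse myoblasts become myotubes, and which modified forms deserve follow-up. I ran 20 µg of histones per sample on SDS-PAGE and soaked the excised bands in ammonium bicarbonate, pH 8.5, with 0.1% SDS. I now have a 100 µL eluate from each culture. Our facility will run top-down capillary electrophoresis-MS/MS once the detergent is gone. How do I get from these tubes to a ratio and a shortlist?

Both answers depend on how you remove the SDS, so precipitate with trichloroacetic acid (TCA). The customary acetone precipitation can leave H1 undetectable from a basic eluate, which would ruin your ratio. It can also create satellites spaced by +98 Da that could enter your shortlist as false proteoforms. Base probably condenses acetone into products that react with protein, and neither ice nor speed is dependable protection.

Take a standard containing all five histones through your gel extraction and these steps before committing the samples.

1. Add 33 µL of 100% (w/v) TCA dropwise to each 100 µL eluate and invert, giving about 25% TCA.
2. Leave it on ice for 30 minutes. Spin at 10,000 × g for 10 minutes at 4 °C and carefully remove the liquid.
3. Wash twice with 500 µL of ice-cold acetone, spinning each time at 16,000 × g for 5 minutes at 4 °C. These brief washes should be less risky because the pellet is acidic.
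4. Air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator.
5. Only when the acetone is gone, redissolve in 50 mM ammonium acetate, pH 9, using a volume suited to your protein amount.

The evidence for this procedure is limited, so examine the standard closely. Run input, eluate and redissolved pellet on a gel to separate extraction losses from cleanup losses, band by band. Expect to lose up to about half overall. Compare its spectra with unprocessed standard, confirming that H1 remains and no new +98 Da series appears.

TCA favors H1 over the smaller H4, so divide each measured amount by its own fractional recovery before calculating your ratio. Then shortlist the forms that change reproducibly between cultures and have fragment ions supporting their assignments.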